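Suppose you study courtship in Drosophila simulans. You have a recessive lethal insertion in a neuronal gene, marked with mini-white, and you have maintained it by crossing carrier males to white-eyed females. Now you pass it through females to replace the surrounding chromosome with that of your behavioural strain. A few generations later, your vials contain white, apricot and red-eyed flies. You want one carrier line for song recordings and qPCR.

Most of you would reach for the red ones. But consider what has just changed. Males do not recombine, so two insertions on one chromosome could have travelled together for years. Females can separate them, and each then shows the colour that its own location allows. Your mutation could be the apricot one.

So compare flies matched for age and sex, and give every shade its own line. Once the founders have offspring, amplify from the transposon into the neighbouring gene. Include an internal transposon reaction, a genomic control and both parental strains. The junction band decides which line you use. Keep crossing until its carriers give a single shade, and then test again.

Could you just check lethality? No, because both insertions might be lethal. Could you take whichever line has abnormal expression? No, because the wrong line may have elevated transcript, while the real heterozygote is down by only a quarter or so.

This warning rests on slim evidence from melanogaster. Apricot is not automatically correct, which is why you genotype both.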